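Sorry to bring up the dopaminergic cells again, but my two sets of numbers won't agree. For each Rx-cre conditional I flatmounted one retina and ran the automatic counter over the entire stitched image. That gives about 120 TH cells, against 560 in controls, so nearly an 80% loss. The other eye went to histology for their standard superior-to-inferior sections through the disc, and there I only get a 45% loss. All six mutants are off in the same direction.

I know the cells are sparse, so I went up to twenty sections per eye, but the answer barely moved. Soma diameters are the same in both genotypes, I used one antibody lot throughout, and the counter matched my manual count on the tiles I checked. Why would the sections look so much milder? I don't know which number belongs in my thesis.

Both numbers may be right, because I suspect deletion is uneven. Rx-cre can recombine completely in nasal retina but patchily elsewhere. Superior-to-inferior sections through the disc miss the nasal side and overrepresent the centre, so cells that escaped deletion can make the loss look milder. Extra sections just measure the same strip more precisely.

The nasal bias may not hold in your colony, so test it with your existing images. Plot the cell coordinates from each flatmount, draw a superior-to-inferior strip through the disc about as wide as the sectioned band, and recalculate the loss within it. If you didn't mark orientation, start by comparing quadrants and concentric rings.

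- If the strip gives about 45%, sampling explains it. Map deletion with a Cre reporter or target protein staining. If adult TH cells normally express that protein, co-stain the survivors, since positive ones escaped recombination. For future sections, mark orientation, record left or right eye and request nasotemporal cuts, unless your map differs.
- If it still gives 80%, the flatmounts may be missing weakly stained mutant cells that sections reveal, which manual counts of the same images would also miss. Reimage through the full inner nuclear layer, then try three to five days in primary with 0.5% Triton. Also check that section counts include only somata with a nucleus.

Provided the flatmount staining holds up, report the whole-retina count in your thesis, with the map, and present the sections as a regional measurement. Report any fully deleted region separately against matched control regions, since mosaic tissue dilutes the total effect. Call them TH-positive cells, since losing TH doesn't prove the cells are gone.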